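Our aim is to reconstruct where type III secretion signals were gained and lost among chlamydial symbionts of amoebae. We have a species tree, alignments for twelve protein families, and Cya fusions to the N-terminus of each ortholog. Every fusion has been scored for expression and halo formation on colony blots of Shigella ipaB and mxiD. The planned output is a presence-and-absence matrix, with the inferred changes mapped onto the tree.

Every fusion without an ipaB-specific halo will be assayed in liquid culture before any absence is coded. Expressed, secreted fusions can lack halos, and each miss could create a false evolutionary loss.

Exponential cultures of both strains will provide pellets and supernatants for Cya immunoblots, with supernatants concentrated about 25-fold relative to pellets. Each construct must show pellet-restricted cAMP receptor protein and IpaD release from ipaB.

To avoid false gains from highly expressed orthologs, we will score the secreted fraction, (S/c)/(S/c + P). Here S and P are unsaturated supernatant and pellet intensities, and c is the ratio of culture volumes those lanes respectively represent. Known secreted and non-secreted fusions will guide interpretation, as no threshold is validated.

Presence will require an ipaB-specific halo or a clear ipaB-specific secreted share. Absence will require expression without release, or a mere trace despite very high expression. Expression failures, control failures and mxiD release will be coded as missing. Each entry will name its assay.

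Inferred losses will prompt start-codon checks and remain provisional, because fusions can present signals poorly.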